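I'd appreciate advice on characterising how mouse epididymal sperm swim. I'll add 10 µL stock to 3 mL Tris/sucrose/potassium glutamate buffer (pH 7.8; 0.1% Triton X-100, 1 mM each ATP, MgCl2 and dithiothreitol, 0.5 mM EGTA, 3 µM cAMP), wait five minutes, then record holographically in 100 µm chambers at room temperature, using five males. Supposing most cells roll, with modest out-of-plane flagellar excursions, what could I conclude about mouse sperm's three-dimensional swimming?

At 0.1%, Triton X-100 will strip the sperm membranes well within five minutes. The cells will move because your added ATP drives the exposed axonemes, so you will be recording reactivated models.

That matters for this measurement. Intact sperm regulate their beat through membrane channels, internal calcium, pH and cAMP. Your buffer replaces this regulation with very low calcium, pH 7.8 and fixed nucleotide concentrations, and extraction also removes soluble proteins. Calcium in particular affects beat asymmetry, so rolling and out-of-plane motion could well change, by an amount you cannot predict. All five males share the treatment, so their agreement would not reveal the shift.

Record intact sperm from the same males in a physiological medium without detergent, using the same chambers and temperature, and add 37°C if you want physiological values.

As it stands, you could conclude that the demembranated flagellum is sufficient to produce rolling and a modestly non-planar beat in this buffer. You could not take that rolling frequency or those excursions as a description of intact mouse sperm.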